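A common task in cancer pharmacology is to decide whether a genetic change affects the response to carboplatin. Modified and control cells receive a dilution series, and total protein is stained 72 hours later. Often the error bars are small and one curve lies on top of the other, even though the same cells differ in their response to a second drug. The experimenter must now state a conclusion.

Before calling sensitivity unchanged, lengthen the exposure. Early overlap can hide resistance as large as tenfold, probably because fatally damaged cells still contribute protein. Small error bars cannot remove this bias, and a second drug validates only its own timing. Compare 72-hour and 120-hour treatments in three or more independent experiments, adding lower doses and keeping untreated cells growing. Report IC50(modified)/IC50(control) for each duration. Evidence for this masking is limited, so its size and timing must be established in your cells. Until then, state that no difference was detected at 72 hours and that longer exposures remain untested.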